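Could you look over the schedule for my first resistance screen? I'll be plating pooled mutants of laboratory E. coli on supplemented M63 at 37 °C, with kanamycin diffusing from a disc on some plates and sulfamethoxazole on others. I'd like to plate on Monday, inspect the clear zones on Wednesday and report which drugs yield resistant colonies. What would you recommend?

Read kanamycin on Wednesday, but move the sulfamethoxazole reading to the following Monday. Sulfonamide-resistant colonies come up slowly inside the zone, so a bare zone after two days is inconclusive. Seven days is the wait that serves in practice, although the shortest adequate one hasn't been established.

Keep those plates at 37 °C and stop them drying out. Set up parent-only sulfamethoxazole plates on the same day and hold them equally long to reveal background growth. List sulfamethoxazole as pending on Wednesday, and score it against those controls on day seven.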